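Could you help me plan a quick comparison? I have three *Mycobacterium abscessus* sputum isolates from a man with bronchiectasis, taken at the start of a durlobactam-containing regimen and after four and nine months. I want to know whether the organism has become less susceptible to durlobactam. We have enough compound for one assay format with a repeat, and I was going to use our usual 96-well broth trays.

Spend the compound on agar dilution. Acquired durlobactam resistance, particularly through loss of PonA1, can lift the agar minimum inhibitory concentration (MIC) more than sixteenfold while the broth value barely moves, so your trays could falsely reassure you. Put all three isolates and a susceptible reference on 7H10 with doubling concentrations from 1 to at least 128 mg/L. After five days, divide each later MIC by the starting isolate's MIC. Call a ratio of four or more reduced susceptibility if your repeat agrees. This is a working threshold, with no established link to treatment outcome.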